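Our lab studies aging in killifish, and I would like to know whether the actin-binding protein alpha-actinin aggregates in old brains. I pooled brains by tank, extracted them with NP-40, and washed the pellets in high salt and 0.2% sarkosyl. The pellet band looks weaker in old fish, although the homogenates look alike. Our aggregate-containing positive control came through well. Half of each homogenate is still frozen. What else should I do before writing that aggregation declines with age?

Hold that conclusion, because aggregation could even have risen. Your washes leave actin in the pellet, probably with plenty of working alpha-actinin attached. If old brains lose some of that pool, the band can fade despite a gain in rare aggregates. Your control shows that aggregates survive the procedure, but it cannot show that functional protein was removed.

Make a more stringent fraction. Use 50 mM HEPES, pH 7.5, stay at 0–4 °C, and always keep the pellet.

1. Bring a 10% homogenate to 0.5% Triton X-100 and spin for 20 minutes at 20,000 × g. Resuspend and do this again.
2. Give it two washes in 1.6 M sucrose with 0.5% Triton. From these washes onward, spin for 45 minutes at 130,000 × g.
3. Leave it for 16 hours in 1 M NaCl, 20 mM magnesium chloride, 30 mM calcium chloride and 40 units/mL DNase I. Spin, then wash with the enzyme omitted.
4. Give it two washes in 0.5% sarkosyl.
5. Take it up in 8 M urea with 1% SDS.

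Try this on spare brains first, since the decisive check is that actin disappears while your known aggregate stays. Wash harder if you still see actin, and back off if the aggregate goes. Merely adding sarkosyl to your old protocol may not be enough.

Next, blot the homogenate and both pellets from every tank. If the new bands are too faint to measure, have a colleague call them present or absent from coded images, and compare the proportions between ages. Ask whether positive pools have weaker mild-pellet bands, within each age too. Alongside steady totals, that would suggest redistribution into aggregates, though it would not establish it.

Support for this kind of reversal is thin and comes from another protein, and harsh washes sacrifice some real aggregates. For now, write that cytoskeleton-bound alpha-actinin may decline and that aggregation remains an open question.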